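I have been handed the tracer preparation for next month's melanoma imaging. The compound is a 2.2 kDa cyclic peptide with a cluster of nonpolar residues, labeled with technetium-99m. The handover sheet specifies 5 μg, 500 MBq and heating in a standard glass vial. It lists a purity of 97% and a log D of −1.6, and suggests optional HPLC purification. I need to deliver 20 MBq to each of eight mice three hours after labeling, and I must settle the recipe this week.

I should start from silanized glass and about 15 μg of peptide, and leave out the HPLC step unless the animal data justify it.

My main worry is how much will come out of the vial. On paper the inherited recipe supplies about 340 MBq against the 160 MBq I need. But those nonpolar residues can cling to glass however negative the overall log D is, and at 5 μg the wall could claim upward of 80%. That would leave me under 70 MBq with a perfect-looking chromatogram. If I estimated the loss from surface area, I could easily miss half of it.

First I will label 5, 15 and 30 μg in silanized vials, with the old recipe as a comparator and the same heat and volume throughout. I will assay what I can withdraw and what remains. My recovery figure will be withdrawn activity, corrected for decay, over initial activity. The 80% warning rests on little evidence, and I do not know how much the coating or the added mass will help, so these readings will decide. Good recovery from the old vial would let me keep it.

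Next I will set the activity. Fifteen micrograms is 15,000/2200, or 6.8 nmol, and labeling it with 900 MBq gives about 130 GBq/μmol. On days with fewer mice I will make the same batch and take a portion.

Then I need a biodistribution pilot at high, middle and low molar activity, with each animal's peptide mass written down. It is tempting to think that less cold peptide always improves uptake, yet removing it can cost around half the tumor signal, as can a large excess. Some probably serves to occupy sites outside the tumor. I cannot borrow another tracer's optimum.

Finally, I will repeat the chosen recipe at full scale and require 900 MBq × recovery × purity × 0.71 to clear 160 MBq with room for syringe losses.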